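To make yeast produce a protein automatically when glucose runs out, one needs a suitably timed promoter. ADH2 seems ideal, being strong in ethanol-grown cells. Yet it is weak when minimal-medium cultures turn to their own ethanol, possibly because protein synthesis is by then restricted. Performance in a given environment depends on how cells arrived there.

Apply this to a teaching laboratory.

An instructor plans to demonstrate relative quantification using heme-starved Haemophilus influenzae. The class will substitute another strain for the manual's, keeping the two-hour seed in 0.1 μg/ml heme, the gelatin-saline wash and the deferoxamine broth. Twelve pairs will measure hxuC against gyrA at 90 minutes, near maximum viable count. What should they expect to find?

The expected answer is being transferred on the strength of matching final conditions. Cells that enter those conditions depleted, however, may be unable to mount the usual response. Heme-free broth corresponds to ethanol, and the sparse seed to the exhausted glucose. A tolerant strain should show severalfold induction or more. A sensitive one may give conflicting values, for which the students' pipetting would be wrongly blamed.

The analogy cannot say when trouble begins. It is a particular fact of sensitive H. influenzae that RNA may be unfit for Q-PCR already at maximum count, though numbers later slip only modestly. The instructor should rehearse with counts to 150 minutes, and question the 90-minute samples if a decline recurs. The seed should then be raised to about 2 μg/ml heme, and viability, RNA consistency and induction verified before the class.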